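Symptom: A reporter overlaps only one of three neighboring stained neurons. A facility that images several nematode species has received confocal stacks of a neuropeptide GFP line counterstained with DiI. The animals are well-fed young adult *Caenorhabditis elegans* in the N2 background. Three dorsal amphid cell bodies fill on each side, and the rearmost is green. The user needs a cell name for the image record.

Assessment: Naming dye-filled cells by order goes wrong when a map is carried to a species or stage with different uptake. In *Pristionchus pacificus*, for example, a similar dorsal row is most likely ADF, ASK, ADL, and it must be anchored by axon route. These animals are N2-background *C. elegans* adults, which the standard map describes directly, so the usual reading applies.

Action: Orient the stack by the nose and pharynx, and establish which side is dorsal. Read the three dorsal cells from anterior to posterior as ASK, ADL and ASI. Step through individual optical sections to confirm that the red and green signals occupy the same cell body, because a projection can superimpose neighbors. Repeat on the opposite side and in several animals, particularly if the transgene is a mosaic array. Use a DiI-only animal to exclude bleed-through into the green channel.

Resolution: If the overlap holds, record the expression as ASI. There is no need to rebuild the map with another dye or axon tracing.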